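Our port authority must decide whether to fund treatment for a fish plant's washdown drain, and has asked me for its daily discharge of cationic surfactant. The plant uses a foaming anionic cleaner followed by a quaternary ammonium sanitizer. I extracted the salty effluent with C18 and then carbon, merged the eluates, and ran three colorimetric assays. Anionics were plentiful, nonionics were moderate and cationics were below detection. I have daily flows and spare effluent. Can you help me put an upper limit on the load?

That nondetect cannot support an upper limit. Anionic cleaner probably ties up the sanitizer so that the dye cannot bind it. Even a minor share of anionics depresses the reading, and a severalfold excess can abolish it. Merging the eluates discarded the partial protection that your cartridges provided.

Extract the spare effluent again, loading the C18 flow-through onto carbon. Elute each with 8 mL of acetonitrile into its own tube, dry, and reconstitute in a recorded volume of water. Perform the three assays on each tube, with blanks, making six determinations. Convert each result to mass, total the two masses for each class, and divide by the effluent volume extracted. The load in grams per day is then the concentration in mg/L times the flow in cubic meters per day.

Test both tubes for residual masking with a cationic spike, and process a mixed standard in salt water. Extraction may lose over half the cationics, although that rough figure is too uncertain to correct with. Give the authority your measured recovery and describe the load as a likely underestimate.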